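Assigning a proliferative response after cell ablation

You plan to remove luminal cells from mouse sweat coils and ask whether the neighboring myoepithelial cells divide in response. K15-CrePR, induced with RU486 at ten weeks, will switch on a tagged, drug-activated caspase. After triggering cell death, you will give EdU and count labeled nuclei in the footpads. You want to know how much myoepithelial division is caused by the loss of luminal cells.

Adult induction of K15-CrePR reaches both coil layers, even with brief dosing. Myoepithelial cells might therefore divide to replace their own dead. Try inducing at postnatal days 5–9, which has been described as luminal-specific. Because that outcome varies among laboratories, verify it with your allele and dose. On day 22, stain for the tag, K8 and smooth muscle actin, including separately caged vehicle controls. Look for plentiful luminal tagging and almost none in myoepithelium or controls. Recheck at ablation age, and trigger the caspase only if that pattern holds.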